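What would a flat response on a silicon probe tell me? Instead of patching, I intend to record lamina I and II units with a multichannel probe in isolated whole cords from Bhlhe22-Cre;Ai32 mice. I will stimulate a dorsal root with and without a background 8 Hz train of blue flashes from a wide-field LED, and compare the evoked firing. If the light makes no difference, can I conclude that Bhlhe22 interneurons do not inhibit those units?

The usual approach is to deliver a train and treat every flash as a presynaptic spike, but these interneurons may miss most of your flashes. In unsliced cord at around 1.3 mW/mm², Nts-Cre;Ai32 cells often fail at just 2 Hz, and Bhlhe22-Cre cells are less reliable still, despite constitutive expression. Changing the recording instrument does nothing to fix that. Unchanged firing could simply mean that you barely recruited the inhibition.

Calretinin and parvalbumin interneurons do follow 10 Hz in slices with 16 mW light, but the reason for the difference is unknown, so measure your own cells.

Patch labelled neurons in the whole cord under that LED. Score spikes for ten 5 ms pulses at each of 0.1, 2 and 10 Hz, then record photocurrent during a 500 ms step at −70 mV. If currents are tiny and spikes absent, try more light or retest later. Drop any rate that fails.

Begin the probe experiment with single flashes paired with root stimuli at 0.1 Hz, and interpret a flat response only at settings that demonstrably fire the interneurons.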